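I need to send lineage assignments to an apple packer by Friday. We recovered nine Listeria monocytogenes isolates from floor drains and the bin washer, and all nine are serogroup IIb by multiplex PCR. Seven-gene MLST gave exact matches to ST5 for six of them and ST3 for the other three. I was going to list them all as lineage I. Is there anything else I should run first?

You can report all nine as lineage I with the data you have.

A IIb result needs a second look when it comes with an unfamiliar genotype. Some lineage III strains carry the IIb marker, ORF2819, and that lineage can be common in apple facilities. A novel sequence type two or more loci away from every known profile would therefore need a tree with references from all four lineages.

Your isolates match ST5 and ST3 exactly. Both are long-established lineage I types, belonging to clonal complexes 5 and 3. Their ancestry is already known from sequence data, and the serogroup agrees with it. Building a tree or sequencing genomes would add nothing to the lineage call.

For Friday, prepare a table giving each isolate's sampling site, PCR serogroup, sequence type and lineage. Six rows will read "IIb, ST5, lineage I" and three will read "IIb, ST3, lineage I." Add a sentence saying that typing was by multiplex PCR and seven-gene MLST, and send it.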